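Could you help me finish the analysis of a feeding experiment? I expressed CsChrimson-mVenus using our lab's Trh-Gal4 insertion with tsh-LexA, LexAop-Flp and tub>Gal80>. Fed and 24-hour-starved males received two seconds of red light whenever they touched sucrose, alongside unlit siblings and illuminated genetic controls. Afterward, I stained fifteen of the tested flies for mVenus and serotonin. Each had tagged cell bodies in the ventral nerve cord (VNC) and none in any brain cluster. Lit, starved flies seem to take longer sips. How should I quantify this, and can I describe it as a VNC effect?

Yes, you can, provided the difference holds against your controls. Location becomes a problem when this intersection also labels a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells lie where sugar-responsive neurons do, so longer sips would then have to be assigned to all three groups together. You imaged the effector in the tested animals and found no labeled brain cells, so proceed with the ordinary analysis.

1. Summarize sip duration and inter-sip interval separately for each fly, keeping fed and starved groups apart.

2. Compare lit experimental flies with unlit siblings and with illuminated genetic controls.

3. For roughly normal data, calculate Cohen's d, the mean difference divided by the pooled standard deviation. Otherwise use Cliff's delta, P(test > control) − P(test < control). Report confidence intervals.

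4. If both comparisons support it, write, "Activating Trh/tsh VNC neurons lengthened sips in starved males," and show your staining.

Leave the mechanism open, since VNC serotonin also slows locomotion and might affect sipping indirectly.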